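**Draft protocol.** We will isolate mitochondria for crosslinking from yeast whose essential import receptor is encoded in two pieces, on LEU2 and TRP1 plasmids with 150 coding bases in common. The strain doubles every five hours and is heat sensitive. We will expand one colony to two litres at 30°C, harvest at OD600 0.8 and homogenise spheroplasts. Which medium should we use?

**Comments.** Heat sensitivity would worry most readers, but you are staying at 30°C. The issue is a long expansion of burdened cells, during which any that unload the burden gain ground. Yeast editing plasmids with a repeated promoter illustrate this: the biggest colonies tend to be unedited, probably because recombination has removed the costly machinery.

Your common stretch could likewise rebuild the receptor, and you would credit the fragments with the whole protein's crosslinks. Viability won't prevent this. Intact protein can reappear after one unselected night, while constant double selection can keep it undetectable.

1. Use synthetic 2% glucose medium without leucine and tryptophan, from plate to final flask.
2. Allow twenty hours from OD600 0.05 to 0.8.
3. Immunoblot for both pieces beside a full-length control, rejecting preparations that contain intact protein.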